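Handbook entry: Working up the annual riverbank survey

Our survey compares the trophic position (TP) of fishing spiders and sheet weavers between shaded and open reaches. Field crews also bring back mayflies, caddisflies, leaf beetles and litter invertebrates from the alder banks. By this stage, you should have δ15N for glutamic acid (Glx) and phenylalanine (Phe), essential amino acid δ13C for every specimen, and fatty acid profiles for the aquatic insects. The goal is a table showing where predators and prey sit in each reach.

The predators here are all spiders, whose own feeding step appears to widen the Glx−Phe gap by roughly 1.9‰ instead of the customary 7.6‰. The conventional calculation therefore places them about 0.75 too low. Step 4 corrects this and must never be skipped.

1. Estimate f, the fraction of protein originating in algae, for each specimen from its essential amino acid δ13C. Being off by 0.1 moves TP by about 0.15. Consult the fatty acids too, because aquatic insects may live on fallen leaves, and that share counts as terrestrial.

2. Set each baseline to β = 3.4f − 8.4(1 − f), because algae and C3 plants start with different gaps.

3. Place prey with TP = 1 + (δ15N_Glx − δ15N_Phe − β) / 7.64, using their own f. Never derive β by fixing prey at level 2, since omnivores and detritivores can truly sit higher.

4. Place spiders, and only spiders, with TP = 2 + (δ15N_Glx − δ15N_Phe − β − 1.89) / 7.64. The subtraction removes their small enrichment, and the leading 2 counts their step in full. Dividing by 1.9 instead would inflate every ordinary step beneath them about fourfold.

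5. Within the algal, living plant and litter channels, take the spiders' gap minus that of the lowest prey. This is an imprecise upper limit on spider enrichment, as it includes any intermediate consumers. A result well under 7.6‰ speaks against the conventional value. We check because support for 1.89 is slim, particularly in web builders.

6. Propagate errors in f, the measurements and the constants so that intervals are realistic. The standard deviations are 1.39‰ for spider enrichment, 0.6‰ for other steps, 0.9‰ for algal β and 1.6‰ for plant β.

7. Compare spiders with their diet-weighted prey, expecting about one level between them. Flag reaches where spiders commonly eat spiders, because those extra links are undercounted.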